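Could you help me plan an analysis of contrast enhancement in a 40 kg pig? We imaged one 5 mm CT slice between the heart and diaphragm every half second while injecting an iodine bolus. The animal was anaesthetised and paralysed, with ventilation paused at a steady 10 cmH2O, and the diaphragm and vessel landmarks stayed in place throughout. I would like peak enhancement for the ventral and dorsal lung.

Use ordinary baseline subtraction. Outline both regions, leave out large vessels and bronchi, and subtract each region's average pre-contrast density from its peak.

During breathing I would be more cautious. Pig lung at this level gets denser towards the hila, by approximately 3 HU/mm, so inspiration imports denser tissue, muting density falls or mimicking small rises. That pattern varies between laboratories, so check neighbouring slices if you later scan during ventilation. Here, ventilation was paused and your landmarks stayed put. Every frame samples the same tissue, and you can report the enhancement as measured.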